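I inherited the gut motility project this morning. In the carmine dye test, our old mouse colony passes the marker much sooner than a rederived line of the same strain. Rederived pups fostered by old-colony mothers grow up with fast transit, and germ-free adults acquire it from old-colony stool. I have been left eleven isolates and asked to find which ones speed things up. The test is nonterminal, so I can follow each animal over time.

My first thought was to dose rederived mice, but fostering and stool both hand over a community. Neither tells me that one organism could work without its usual companions, which rederived and germ-free animals may both lack. I should slow the old-colony mice with an antibiotic and add isolates back to whatever survives.

I'll try vancomycin, 0.25 g/L in water for two weeks, and sequence to see that candidates disappear while others remain. I know of no validation for motility, so repeated dye tests must show that transit stays slow after withdrawal. If no drug manages that, I'll fall back on pools and leave-one-out mixtures in rederived mice, distrusting single negatives.

Each group then gets eight daily gavages of one isolate. Even with repeated readings, I need concurrent untreated and drug-only old-colony groups on saline, since spontaneous recovery would mimic a hit. I'll include pooled and unrelated-commensal groups too.

My score for transit time will be (isolate − drug-only) / (untreated − drug-only). Rederived and germ-free mice come last, just to ask whether hits work independently.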